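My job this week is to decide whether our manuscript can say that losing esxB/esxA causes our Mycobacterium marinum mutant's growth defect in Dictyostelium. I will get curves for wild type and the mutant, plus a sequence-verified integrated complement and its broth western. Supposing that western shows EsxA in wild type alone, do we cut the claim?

I can't settle that from the western. These complements can restore near-normal growth in amoebae without detectable EsxA in broth, though how often is unknown. What I need is the complement's own growth curve. I'll keep the strain and infect with it, wild type and the mutant together, at similar starting loads, in independent experiments. Expression gets its own sentence in the paper. If the complement repeatedly outgrows the mutant and nears wild type, I'll keep the growth claim. Otherwise, I'll hold it back.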